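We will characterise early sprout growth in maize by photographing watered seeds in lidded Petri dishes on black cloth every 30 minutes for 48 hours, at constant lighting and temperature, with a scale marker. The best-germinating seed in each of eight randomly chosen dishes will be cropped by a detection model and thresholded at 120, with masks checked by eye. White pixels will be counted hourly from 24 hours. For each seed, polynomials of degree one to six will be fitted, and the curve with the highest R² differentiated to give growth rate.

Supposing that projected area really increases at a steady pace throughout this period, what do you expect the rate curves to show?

A steady increase in area has a constant derivative, but pixel counts will scatter around that line as edge pixels cross the threshold and crops shift. The question is whether the fitting turns this scatter into apparent biology.

Here it will. Each polynomial contains all the lower degrees as special cases, so R² cannot fall as terms are added, and degree six will win for essentially every seed. With only about 25 points, its five unnecessary terms follow noise, and differentiation amplifies their effect. As a rough estimate, scatter of just 1% of the total area gained could produce rate errors of a few percent mid-record and tens of percent at the ends. Checking masks by eye will not prevent this.

Use each seed's straight-line slope instead, adding curvature only if residuals and cross-validation support it.

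As planned, expect wavy fifth-degree rate curves that wander around the true constant rate, with spurious peaks and dips differing between seeds and the largest swings near 24 and 48 hours.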